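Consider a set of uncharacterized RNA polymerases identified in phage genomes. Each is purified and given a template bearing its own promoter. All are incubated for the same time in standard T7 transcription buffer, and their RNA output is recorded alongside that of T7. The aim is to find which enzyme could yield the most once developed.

Dividing each output by T7's seems fair, but it confounds capacity with buffer preference. Write output as Y = M × f(pH), where M is peak yield and f is the fraction retained. In standard buffer, T7's f is near 1. For an enzyme peaking sharply around 6.5, f may be one-half to one-sixth, and can remain low at 7.0. One reading cannot separate M from f. Therefore, screen at both 6.5 and 7.5 from the outset, read at neutral pH, and compare each enzyme's best. How often such peaks occur is unknown, so test every candidate.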